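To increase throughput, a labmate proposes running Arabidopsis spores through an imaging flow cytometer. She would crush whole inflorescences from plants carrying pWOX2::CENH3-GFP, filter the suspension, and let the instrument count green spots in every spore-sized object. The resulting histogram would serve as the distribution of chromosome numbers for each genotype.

Her histogram would mix ages. Young spores typically have one green dot of their own, which disappears at mid-uninucleate, before the reporter becomes visible. They could create a false one-chromosome peak. Because results depend on the lab, she should first run staged nontransgenic and diploid reporter samples at identical cytometer settings, starting with late uninucleate spores. She needs dot-free controls and mostly five spots per reporter nucleus, none above five, allowing for some low counts. She should screen only a stage that passes, and use chromosome spreads if none does.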